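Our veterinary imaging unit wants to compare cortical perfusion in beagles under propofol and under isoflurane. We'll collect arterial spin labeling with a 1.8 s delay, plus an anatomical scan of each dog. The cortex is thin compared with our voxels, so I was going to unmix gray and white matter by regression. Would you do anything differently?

Add cerebrospinal fluid (CSF), or signal in the sulci will count as cortical perfusion. In healthy adults' smoothed 3 T scans, this changes human cortical estimates by around 10%, lowering those beside sulci; dogs may differ.

With all three fractions (p) on the perfusion grid, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF for the compartment signals (m), by least squares across 5 × 5 in-plane voxels. The fluid coefficient peaks too soon to measure blood–CSF exchange. Compare anesthetics using perfusion from mGM, and report the two-tissue fit too if it changes your conclusion.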